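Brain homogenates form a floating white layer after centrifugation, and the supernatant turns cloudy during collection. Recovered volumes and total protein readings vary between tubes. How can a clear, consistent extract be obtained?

The white layer is almost certainly myelin and other lipid, which mixes back in as you pipette. Carryover scatters light and interferes with protein assays, while dodging it makes the volumes vary. The most reliable fix is to spin twice and collect only the middle of the supernatant.

1. Homogenise matched brain regions in 10 volumes of cold buffer with protease inhibitors, since white matter content and tissue concentration determine the lipid load.
2. Spin at 16,000 to 20,000 g for 20 to 30 minutes at 4°C, with gentle braking.
3. Keep the tubes cold and pass a gel-loading tip beneath the layer. Slowly withdraw a fixed volume, around 60 to 70%, and wipe the tip before dispensing.
4. Spin again in a fresh tube for 10 to 15 minutes and collect the same way.
5. Mix, measure protein by BCA at two dilutions against standards in the same buffer, and freeze in aliquots. Corrected readings should agree within about 10%.

If it stays cloudy, use more buffer or spin at 100,000 g for 30 to 60 minutes, bearing in mind that this also pellets unsolubilised membranes and aggregates. Dense sucrose buffers encourage myelin to float, so omit sucrose unless you are fractionating. For westerns or mass spectrometry, methanol/chloroform precipitation removes stubborn lipid, but it denatures proteins, so avoid it for activity assays and most ELISAs.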